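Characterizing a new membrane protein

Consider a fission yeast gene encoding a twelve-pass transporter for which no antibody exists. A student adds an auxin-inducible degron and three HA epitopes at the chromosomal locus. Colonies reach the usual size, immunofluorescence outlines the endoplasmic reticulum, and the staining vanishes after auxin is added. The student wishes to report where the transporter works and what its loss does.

Such images arise from wherever most tagged molecules accumulate. A degron can delay their export, even at a terminus that tolerates short epitopes, while the few that escape support normal growth. How often this happens is unknown.

Therefore, construct a matched strain carrying only the HA epitopes, and assign the compartment by co-staining that strain with organelle markers. Image the untreated degron strain alongside it. Where the patterns conflict, prefer the smaller tag until another tag position tests the assignment. Reserve the degron strain for depletion, verified by rescue and an independent knockdown.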